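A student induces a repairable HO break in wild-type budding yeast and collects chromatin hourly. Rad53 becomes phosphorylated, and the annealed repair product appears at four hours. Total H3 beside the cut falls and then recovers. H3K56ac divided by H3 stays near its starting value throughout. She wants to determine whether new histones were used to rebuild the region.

Does her result exclude new histones?

No. Sirtuins appear to deacetylate incoming H3 too quickly for the mark to build up, even during checkpoint signaling.

What should she change?

She should repeat with and without 25 mM nicotinamide, inhibiting sirtuins from before reassembly onward, and track (H3K56ac IP/input)/(H3 IP/input) against precut values at the break and an uncut locus.

Which outcome would support deposition?

The ratio would rise only at the break and only with inhibitor. That rise is temporary, so she must sample densely as repair product emerges.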